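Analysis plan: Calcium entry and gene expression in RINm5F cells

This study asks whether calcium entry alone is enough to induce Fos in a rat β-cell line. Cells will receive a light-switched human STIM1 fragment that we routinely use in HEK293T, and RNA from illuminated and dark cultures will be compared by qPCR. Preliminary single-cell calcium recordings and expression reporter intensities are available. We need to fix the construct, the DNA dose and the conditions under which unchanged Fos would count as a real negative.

Choose the construct and dose from a plot of calcium response against expression, made with and without matching Orai, before collecting any RNA. Maximizing expression is unsafe because an actuator that uses endogenous channels can become less effective at high levels, regardless of its reliability in HEK293T. Unchanged Fos could then simply reflect a failed stimulus. Support for this decline is confined to one other β-cell line, so we will estimate it in ours.

1. The main comparison will be actuator alone versus actuator plus human Orai1 from a single transcript. If speed is needed, we will substitute Drosophila versions of both proteins, since mixed pairs do not work.
2. Sampling will span all reporter-positive cells. Neither faintness nor failure to respond will justify exclusion.
3. Baseline fluorescence, F0, will be recorded before stimulation using a red indicator and a near-infrared reporter. Any Fura-2 recording will use its first ratio frame, because ultraviolet imaging can itself drive a LOV2 actuator.
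4. The response will be (F − F0)/F0, or the ratio change, provisionally at 100 seconds for the human actuator and 15 seconds for the fly pair. Pilot time courses will settle the final times.
5. We will inspect response versus brightness for each construct and report a two-sided correlation test.
6. Resting calcium will also be plotted against brightness, since high baselines depress normalized values. Nuclear NFAT will be scored in cultures fixed in the dark, as leak could also compromise the qPCR controls.
7. A negative slope will prompt channel co-expression or a lower dose. We expect co-expression to make responses largely independent of brightness, and will accept it if bright cells recover, with no positive slope required. Doses will stay modest, given the fly pair's expression-dependent dark activity. Any follow-up on native Orai will use actuator titration only.

Unchanged Fos will count as a negative only if the chosen conditions give a quiet dark baseline and clear calcium rises in enough of the culture for bulk qPCR to detect induction.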